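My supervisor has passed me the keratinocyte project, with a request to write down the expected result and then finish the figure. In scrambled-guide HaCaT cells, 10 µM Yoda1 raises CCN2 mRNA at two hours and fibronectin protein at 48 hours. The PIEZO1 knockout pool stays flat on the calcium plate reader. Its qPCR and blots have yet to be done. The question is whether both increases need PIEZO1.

I'm tempted to write "both abolished", and that may prove right, since even days-long Yoda1 effects often go when PIEZO1 goes. But the plate reader watched only minutes. Over two days the compound might act elsewhere, so CCN2 induction could collapse while fibronectin still climbs. Other groups' results point both ways. My entry will read "each to be measured".

I'll run both lines together three times at several doses, with vehicle for each time point, and compare baselines. Each endpoint gets its own R = log(treated/vehicle in knockout) / log(treated/vehicle in control), with an interval and a genotype-by-treatment test matched by run. If controls rose fourfold and knockouts twofold, R would be 0.5, and I could assign only half the log response to PIEZO1.

To trust those numbers, I need a genotyped, low-passage pool, flat calcium traces up to the top dose at every passage, intact responses to unrelated stimuli, and agreement from siRNA.

A stubborn fibronectin band would prove neither failed editing nor off-target action. Pools can hide functional cells, so I'd move to validated null clones before deciding.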